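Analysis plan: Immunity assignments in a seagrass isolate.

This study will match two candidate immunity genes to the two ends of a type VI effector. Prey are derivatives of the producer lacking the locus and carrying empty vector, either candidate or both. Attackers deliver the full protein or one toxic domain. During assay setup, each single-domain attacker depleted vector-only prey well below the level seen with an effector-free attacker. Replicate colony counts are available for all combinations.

Mapping will use the kin panel alone. Foreign prey and an attacker stripped of other effectors would be warranted if a secreted domain failed to kill immunity-free kin, since resistance could then conceal a functional pair. The setup assays establish that these kin are susceptible to both domains.

We will log-transform counts and compare each attacker with the effector-free control on the same prey. A gene will be assigned to a domain when it, but not the other candidate, prevents that domain's killing. We will also check that surviving the full protein requires both genes.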